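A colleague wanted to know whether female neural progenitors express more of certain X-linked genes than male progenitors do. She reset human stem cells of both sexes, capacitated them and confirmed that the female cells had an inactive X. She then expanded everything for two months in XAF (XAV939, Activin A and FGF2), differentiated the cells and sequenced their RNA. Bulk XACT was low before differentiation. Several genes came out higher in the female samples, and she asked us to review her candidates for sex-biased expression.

Most reviewers would start with the statistics, but these differences could reflect X reactivation in culture. Despite its Wnt inhibitor, XAF can leave cells without XIST by two months, and XACT alone cannot reveal their state. She should examine the expanded female cells for joint loss of XIST clouds and H3K27me3 domains. If these are missing, she should restart from freshly capacitated stocks and expand both sexes briefly in E8, which delays erosion but cannot reverse it. That advantage is not widely established, so she should rescore both markers before differentiating.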